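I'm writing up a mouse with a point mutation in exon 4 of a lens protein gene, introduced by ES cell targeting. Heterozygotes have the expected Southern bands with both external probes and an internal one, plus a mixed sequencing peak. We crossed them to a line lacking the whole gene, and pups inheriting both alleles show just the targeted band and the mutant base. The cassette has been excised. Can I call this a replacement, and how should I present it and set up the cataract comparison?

You can call it a replacement. That word is premature when all the evidence comes from animals with a wild-type chromosome, whose normal band would cover for a normal copy left beside the mutant one by a long tandem duplication. Your pups with the whole-gene deletion have nothing to provide that cover. All their sequence at this gene comes from the targeted chromosome, and it is solely mutant. You can therefore go ahead with the usual write-up and breeding.

1. Draw the normal locus, the vector and the final allele after cassette excision. Mark the homology arms, restriction sites, probes and predicted fragment sizes, and show the limits of the deletion.

2. Present the blots you already have, with size markers and labelled genotypes. Put the heterozygous and knock-in/deletion traces beside them.

3. State that homologous recombination replaced the normal exon 4 sequence, and that the normal band and base were absent when the allele was opposite the deletion. Give the ES cell strain and the number of backcross generations.

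4. Genotype later litters by routine PCR, including known carrier, wild-type and no-template controls in each run.

5. Intercross knock-in heterozygotes that do not carry the deletion. This gives wild-type, heterozygous and homozygous littermates on a shared background. Choose group sizes beforehand from the smallest difference in opacity that would matter to you.

6. Have someone unaware of genotype score the lenses by slit lamp at fixed ages. Treat the mouse as the experimental unit, since its two eyes are not independent, and account for sex and litter when comparing groups.

If you also score the knock-in/deletion animals, keep them as a separate group, because they have only one copy of the gene. Your ordinary heterozygotes can be reported as having one mutant and one normal allele.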